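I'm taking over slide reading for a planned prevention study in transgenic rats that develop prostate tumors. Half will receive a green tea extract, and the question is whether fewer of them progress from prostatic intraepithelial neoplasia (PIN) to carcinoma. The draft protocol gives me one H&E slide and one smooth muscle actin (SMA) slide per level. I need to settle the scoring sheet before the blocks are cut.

I shouldn't let absent SMA stand for cancer. In FVB Lo-MYC mice, cribriform PIN often has hardly any sheath left, yet shows no visible invasion and usually still has some basal cells. If rat lesions behave similarly, an SMA rule could exaggerate incidence. The mouse criteria aren't established in rats, so I'll look for that pattern in our first blocks and describe my categories as provisional.

I'll add an adjacent p63 section and check that benign glands stain. Wherever SMA fades, I'll search the border for epithelium extending into stroma and for flattened basal cells.

Without extension, a cribriform gland goes down as PIN, with a note of any complete gap. Buds passing through a gap into stroma go down as apparent microinvasion, even if bland or accompanied by basal cells. Only infiltrating glands devoid of basal cells, verified on a deeper cut, count as unequivocal carcinoma.

Even in the mouse, it remains open whether a complete gap with residual basal cells means invasion has begun. My sheet will give each invasion category its own column.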